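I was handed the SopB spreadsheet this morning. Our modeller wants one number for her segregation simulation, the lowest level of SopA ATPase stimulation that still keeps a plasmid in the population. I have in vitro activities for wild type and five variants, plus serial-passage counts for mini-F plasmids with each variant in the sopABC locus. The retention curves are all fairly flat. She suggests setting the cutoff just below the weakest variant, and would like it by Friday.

Can flat curves support that? Every construct makes its Sop proteins beside sopC, where a badly weakened allele can look nearly normal. Swapping in a constitutive promoter is unlikely to help. I need the proteins to come from a second plasmid, where a few-fold effect can grow to hundreds-fold. Whether that reflects less efficient loading or higher protein levels is unsettled.

I'll build a test mini-F that keeps sopC but has no sopA, sopB or killing system. Each whole operon goes on a compatible pSC101 vector under the lac promoter, in a host without Lac repressor, grown in minimal glycerol medium.

Wild type and empty vector come first, to establish my window. I'll adjust expression until wild type fully stabilizes the test plasmid. Simply matching native protein levels could leave stabilization poor and shrink the differences.

Then I'll passage all the strains, selecting only for the supply vector, and calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n counts generations. Unstable alleles need early samples, since 5% loss halves F in about fourteen generations.

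I'll report L(mutant)/L(wild type), with the partition-free rate as the ceiling, and plot loss against wild-type activity divided by mutant activity. The native-locus rates from the spreadsheet go alongside.

Before blaming ATPase stimulation, I must confirm similar protein levels and copy numbers, and intact DNA binding, SopA binding and self-association. Fluorescently labelled plasmids would give an independent check, because fewer, brighter foci at unchanged copy number indicate clustering.

So what can she have? The existing data show what the natural arrangement tolerates, and the new data will rank the alleles under sensitized conditions that bypass autoregulation. Those new rates aren't natural ones, and neither set fixes a minimum activity, since deficits in cells may differ from those in vitro. I'll tell her today to leave the cutoff as a free parameter.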